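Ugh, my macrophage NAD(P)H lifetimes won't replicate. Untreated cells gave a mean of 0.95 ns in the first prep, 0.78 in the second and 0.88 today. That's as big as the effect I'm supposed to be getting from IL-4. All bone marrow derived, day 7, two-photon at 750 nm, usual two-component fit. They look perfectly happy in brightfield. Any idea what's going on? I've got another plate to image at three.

My best bet is real metabolic variation from prep and handling, which brightfield won't show. For three o'clock, image untreated and IL-4 wells from the same prep, alternating between them, and compare within that prep.

These are the causes I'd consider, likeliest first:

- Conditions at imaging may differ, since NAD(P)H responds to temperature, pH and feeding. Give every well the same fresh, warm medium an hour beforehand, maintaining IL-4 where appropriate. Hold at 37 °C with CO2 or HEPES, and allow 15 minutes to settle on the stage.
- The preps may differ. Match seeding density, mouse age and sex, and serum and M-CSF lots, especially if you use L929 supernatant.
- The measurement may be drifting. Record a fresh IRF with urea crystals and check coumarin 6 in ethanol, which should give about 2.5 ns. Keep power, photon counts and fit settings consistent.

If you have ten minutes, refit all three datasets identically. Stable components near 0.4 and 2.5 ns with changing fractions suggest biology, while a wandering short component or rising-edge residuals suggest the IRF.

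If the baseline still moves, analyse paired differences with each prep as one replicate, since the IL-4 shift may be consistent anyway. Finish today with 1 µM each of rotenone and antimycin A in a spare well. The lifetime should fall, confirming you can detect a metabolic change.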